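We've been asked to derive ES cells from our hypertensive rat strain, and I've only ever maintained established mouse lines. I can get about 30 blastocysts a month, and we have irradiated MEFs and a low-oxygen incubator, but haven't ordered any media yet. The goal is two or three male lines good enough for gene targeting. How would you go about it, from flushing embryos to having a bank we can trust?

Use N2B27 with 2i/LIF on your MEFs, since mouse serum medium won't work. Order 1 µM PD0325901, 10 ng/mL rat or human LIF and CHIR99021, comparing 1 and 3 µM because excess differentiates rat cells. Use a CHIR supplier proven with rat ES cells, as some products may raise aneuploidy despite normal growth.

1. Flush uteri at E4.5 and remove zonae with acid Tyrode's.
2. Plate embryos singly in 5% oxygen.
3. Dissociate outgrowths with Accutase after 5 to 7 days, then passage every 2 to 3 days. Colonies attach loosely, so save the floaters.
4. Identify males by rat-specific Sry PCR.
5. Keep mycoplasma-negative, Oct4/Nanog-positive lines with at least 70% of spreads showing 42 chromosomes.
6. Bank ten vials each by passage 8, and G-band a test thaw. Before changing CHIR supplier, karyotype split cultures after three passages in each product.
7. Confirm germline transmission before targeting.

Allow three months of collections and aim for six male candidates, as strains vary.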